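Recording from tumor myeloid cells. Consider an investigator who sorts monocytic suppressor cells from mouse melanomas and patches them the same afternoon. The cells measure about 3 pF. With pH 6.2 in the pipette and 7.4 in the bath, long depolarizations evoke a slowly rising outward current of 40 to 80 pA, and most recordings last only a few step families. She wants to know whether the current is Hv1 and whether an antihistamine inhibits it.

Cells like these should not have to pass a reversal test. Leak contaminates their tiny tails and pulls apparent reversal toward zero, so requiring Nernstian values or large currents discards genuine recordings. Long steps also seem poorly tolerated, although this has not been quantified.

Instead, hold at −80 mV and ramp from −60 to +150 mV over two seconds, every 10–15 seconds. In each sweep, fit I = aV + b to the linear, subthreshold segment between −60 and −30 mV, and subtract that line throughout. Average two or three stable sweeps near +145 mV.

Identity rests on gating and pharmacology together. Bath changes through pH 6.4, 6.2 and 5.7 should shrink the current reversibly and raise threshold roughly 40 mV per unit. Back at pH 7.4, measure I(drug)/I(baseline) at plateau against time-matched vehicle. Finish with 200 µM ClGBI, which should remove about three quarters of the current and washes out slowly.

Slowed or shifted gating can resemble block on ramps, so check the drug with steps and tails in transfected cells.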